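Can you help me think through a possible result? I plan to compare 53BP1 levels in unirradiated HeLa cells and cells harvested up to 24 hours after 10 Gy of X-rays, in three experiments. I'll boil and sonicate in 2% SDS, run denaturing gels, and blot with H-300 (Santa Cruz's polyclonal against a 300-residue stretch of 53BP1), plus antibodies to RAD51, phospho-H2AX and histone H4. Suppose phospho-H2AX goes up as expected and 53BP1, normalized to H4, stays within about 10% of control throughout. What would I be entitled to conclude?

Let's walk the sample from dish to band and ask what could make a real change look flat. Hot SDS stops proteases and strips proteins off chromatin, and sonication shears the DNA. That gives us essentially the whole 53BP1 pool, while erasing any information about where it was. Boiling and sonication might cost us a little of such a large protein, and transfer will be incomplete, but those losses should take a similar fraction from every lane. They have no reason to offset a biological change at each time point.

Next comes the antibody. Irradiation causes 53BP1 phosphorylation, which survives SDS and could hide an epitope. But H-300 is a polyclonal against 300 residues, so a few modifications are unlikely to remove much binding. The direction matters too, because masking would weaken the band, and we see no weakening. To mislead us, it would have to cancel a real increase almost exactly throughout the time course, which is far-fetched.

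Finally we have detection. A saturated band can look constant, and H4 is abundant enough to saturate easily. Hiding a twofold change in 53BP1 would take serious signal compression, though, which ordinary unsaturated exposures avoid and a short dilution series of control lysate would reveal. Meanwhile, the rise in phospho-H2AX tells us that the cells received the dose and responded.

So we can conclude that total 53BP1 abundance doesn't change appreciably in HeLa cells at the sampled times up to 24 hours after 10 Gy, within the blot's precision. There is no evidence of net damage-induced loss. We can't say that its turnover, modification or location is unchanged, or exclude degradation of a small local pool, because a steady total is compatible with all of those changing.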